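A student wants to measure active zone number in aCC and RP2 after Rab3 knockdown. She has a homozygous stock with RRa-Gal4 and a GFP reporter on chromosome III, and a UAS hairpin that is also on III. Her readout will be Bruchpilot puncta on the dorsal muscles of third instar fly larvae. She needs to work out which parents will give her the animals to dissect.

Recombine the hairpin onto the driver chromosome, and then cross the recombinant back to the homozygous driver stock. This follows from counting what each parent contributes.

Let D be the driver-GFP chromosome and U the hairpin. At third instar, one D labels essentially only aCC, on muscle 1. Two also label RP2, on muscles 2, 9 and 10.

The direct cross, D/D × U/U, yields only D/U. Bruchpilot antibody stains terminals whether or not they express Gal4, so RP2 would supply normal-looking counts while barely being targeted.

Reaching RP2 thus requires D on both third chromosomes, which means that U must share one of them. Recover recombinants from D/U females, since males lack meiotic recombination, and confirm all three transgenes. Balance over TM6B marked with Tubby, cross to D/D, and dissect non-Tubby larvae. Controls also need two copies of D.

The starting premise has not held uniformly across labs. Test it by staining the final genotype for GFP and HRP, and confirm Rab3 loss in each neuron.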